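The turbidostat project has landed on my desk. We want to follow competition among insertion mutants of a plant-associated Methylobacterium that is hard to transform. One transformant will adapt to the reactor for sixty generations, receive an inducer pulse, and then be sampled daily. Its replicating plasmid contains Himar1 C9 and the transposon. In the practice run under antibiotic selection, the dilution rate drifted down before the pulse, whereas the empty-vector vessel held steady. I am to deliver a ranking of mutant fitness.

A rushed ranking could mistake a head start for an advantage, because an insertion formed during adaptation might already be abundant at the pulse. The falling dilution rate also warns me that the strain may not last. If leaky transposition removes a fraction p each generation, relative yield is (1 − p)^60. Supposing p were 0.05, that would be about 5%.

I therefore want as much activity as the cells can tolerate for sixty generations. C9's usefulness during short growth on temperature-sensitive plasmids says little about such a run. I will build the intermediate E137K version, leaving residue 131 as glutamine, with a riboswitch added downstream of the inducible promoter. Low background matters more than peak expression, since the reactor supplies plenty of cells.

Leakiness is still my guess, and this remedy is borrowed from Chlamydia. I will rehearse the entire adaptation with empty-vector, enzyme-only and transposon-only cultures, keeping Q131R-only and wild-type enzymes in reserve. I will also test the inducers singly and together, and sequence a pre-pulse sample to identify early clones.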